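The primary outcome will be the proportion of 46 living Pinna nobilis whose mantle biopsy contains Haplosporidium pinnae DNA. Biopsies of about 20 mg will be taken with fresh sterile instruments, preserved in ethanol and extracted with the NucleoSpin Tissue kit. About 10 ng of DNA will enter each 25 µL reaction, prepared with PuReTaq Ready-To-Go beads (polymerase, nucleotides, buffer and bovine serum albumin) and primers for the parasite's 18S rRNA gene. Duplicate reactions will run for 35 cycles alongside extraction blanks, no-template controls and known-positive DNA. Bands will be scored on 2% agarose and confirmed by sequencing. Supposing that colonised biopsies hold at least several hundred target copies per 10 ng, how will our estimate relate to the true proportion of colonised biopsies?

Let's suppose our estimate came out too low, although the blanks were clean, the positive control amplified and every band sequenced correctly. Working backwards, we reach something those controls cannot see, which is inhibition within an individual extract. Mantle contains mucopolysaccharides and pigment, and these could suppress a sample reaction while leaving the separate positive control untouched.

How much would get through? We wash the DNA on a silica column, then use only 10 ng from a yield that is probably several micrograms. That is roughly one percent or less of the extract, so any carryover is heavily diluted. The beads also supply bovine serum albumin, which relieves inhibition by melanin and similar compounds.

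Now we can ask how much inhibition we could tolerate. Starting from 300 copies, 35 cycles at 80% efficiency would give roughly 2 × 10¹¹ products, or tens of nanograms for an amplicon of a few hundred base pairs. A gel needs only a few nanograms, and an efficient reaction would reach its plateau with cycles to spare. We would need substantial, sustained inhibition in both duplicates, which is unlikely with this preparation. Several hundred copies also makes chance omission of the template negligible.

Could we instead overestimate through contamination between samples, which a blank might miss and sequencing would accept? Fresh instruments remove the main route at collection, and stray laboratory contamination would tend to show up as discordant duplicates or positive blanks. We have little reason to expect it to shift the count.

So our estimate should closely match the true proportion of colonised biopsies, and will most likely identify the same ones among the 46, with each misclassification costing only about two percentage points. That conclusion applies to the mantle pieces we sampled, since an animal could still carry the parasite elsewhere, such as in its digestive gland.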